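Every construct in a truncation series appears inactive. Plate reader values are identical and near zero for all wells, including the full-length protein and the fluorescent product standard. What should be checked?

Check the reader settings first. The fluorescent standard needs no enzyme, so its failure points to detection, and the constructs can't be judged yet.

1. Confirm fluorescence mode, excitation and emission wavelengths, filters, gain and lamp operation.
2. Check that the correct wells were read, using top optics for an opaque plate, with any cover removed.
3. Inspect the raw counts, since subtracting the wrong blank can flatten everything. Exactly identical values suggest a settings or export error.
4. Make fresh standard, checking its dilution and the buffer pH. Fluorescein and 4-methylumbelliferone are dim in acid.

The quickest test is concentrated fresh standard against buffer, ideally on two readers. Signal on only one implicates the other instrument, while none on either implicates the standard or buffer. Once it works, reread the original plate, bearing in mind that unstopped reactions may have plateaued.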